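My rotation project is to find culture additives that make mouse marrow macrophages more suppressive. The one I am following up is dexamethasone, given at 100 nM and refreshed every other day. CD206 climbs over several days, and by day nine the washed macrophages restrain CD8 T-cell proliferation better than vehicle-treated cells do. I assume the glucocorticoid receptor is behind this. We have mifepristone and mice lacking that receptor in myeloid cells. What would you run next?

Your assumption is reasonable, and you can test it directly. Slow CD206 changes need extra care when the additive is a precursor that macrophages process into a different signal. Kynurenine, which yields quinolinate, would call for shutting down that pathway and checking whether the product still works. Dexamethasone is a synthetic agonist that is active as supplied and fairly stable in culture. Gradual changes in transcription and cell state readily explain your timing.

Prepare macrophages from receptor-deficient mice and control littermates, and verify the deletion. Give each genotype vehicle or dexamethasone on your existing schedule. In control cells, also test mifepristone with and without dexamethasone, since the antagonist can have partial agonist activity.

Measure a direct target such as Fkbp5 after a few hours to confirm receptor engagement. On day nine, stain for CD206, wash thoroughly and plate equal numbers of live macrophages with the T cells. Use separate mice as replicates.

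If deletion and antagonism both prevent the changes, you can attribute them to the glucocorticoid receptor.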